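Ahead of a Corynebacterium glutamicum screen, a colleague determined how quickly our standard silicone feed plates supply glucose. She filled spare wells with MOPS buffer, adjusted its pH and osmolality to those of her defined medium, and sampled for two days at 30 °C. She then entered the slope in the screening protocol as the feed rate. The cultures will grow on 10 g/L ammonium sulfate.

Repeat the measurement in the actual medium, with its ammonium sulfate and without cells. Standard plates deliver only about half as much measurable glucose once ammonium reaches roughly 20 mM, so her slope is probably double the right value. Matching pH and osmolality does not prevent this. She should assay three wells per time point, correct for evaporation by weighing, and fit glucose mass = rate × time + initial burst. One reformulated high-release silicone barely responds to ammonium, so the protocol should state both the plate type and the medium calibrated.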